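Dear student,

A treatment that alters how a signal is made can seem to alter what it reports. Acid-sensitive probes count fat droplets reaching lysosomes, the cell's acidic digestive compartments. Forcing that delivery can weaken the acidity, so the probes probably miss the most droplets in the very cells where delivery was stimulated.

Likewise, blue light used to switch on a signalling protein can briefly dim the luminescent enzyme that monitors it, possibly by exciting its substrate. The sensor's colour balance shifts, imitating a response. Both interventions reach the measuring apparatus.

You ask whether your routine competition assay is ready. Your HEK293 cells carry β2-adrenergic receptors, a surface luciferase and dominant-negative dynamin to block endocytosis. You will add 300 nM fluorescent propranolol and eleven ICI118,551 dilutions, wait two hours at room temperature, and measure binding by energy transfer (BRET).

Your treatment also has time to work on living machinery behind the signal. As the droplet probe needs acid, your readout needs surface receptors, and blocking their departure leaves arrivals free. Here the error is known to run upward: low ICI118,551 concentrations lift BRET above tracer alone, possibly by bringing out more receptors, and spoil the fit.

So the dynamin mutant doesn't make those two warm hours safe. Incubate for two hours on ice, then add substrate and read promptly without washing. Subtract the tracer-free ratio, normalize to tracer alone, and fit only after checking that the low doses show no reproducible rise above 100%.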